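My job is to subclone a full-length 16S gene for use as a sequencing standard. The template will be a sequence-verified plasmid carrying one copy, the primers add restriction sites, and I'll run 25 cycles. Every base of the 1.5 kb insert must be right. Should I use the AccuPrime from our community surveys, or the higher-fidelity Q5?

The obvious worry is cutting my own insert, but the verified sequence lets me check for internal sites beforehand.

Choosing a 16S enzyme by its fidelity does give me pause, since a rating for one error says little about another. In community PCR, unfinished strands prime on related genes to form chimeras, which software often misses. There Q5 can make several times more than AccuPrime despite miscopying fewer bases, so chimeras have to be measured.

That requires different parent sequences, though, and my tube holds just one. An unfinished strand that changes partners finds an identical copy and is completed correctly.

Wrong bases are therefore the error that counts, especially as a clone preserves whatever its founding molecule carried. I'll use Q5 under its standard conditions, clone the product, and Sanger-sequence a few colonies as I would for any insert.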